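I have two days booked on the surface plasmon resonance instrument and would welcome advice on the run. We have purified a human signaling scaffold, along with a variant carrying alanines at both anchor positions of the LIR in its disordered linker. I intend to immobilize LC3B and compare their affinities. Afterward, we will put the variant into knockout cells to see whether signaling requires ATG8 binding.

Spend that booking on more surfaces and one more protein. A flat LC3B sensorgram cannot tell you whether the variant still binds the other five paralogs, which could keep signaling normal and hide a real requirement.

1. Purify an additional variant missing the core and the residues just downstream. Try −1 through +8, numbering from the aromatic anchor, guided by conservation and a structural model.
2. Prepare LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2 surfaces, plus a reference. Verify each with a p62 LIR peptide.
3. Titrate all three scaffolds over all six. Calculate retained affinity as Kd(wild type)/Kd(variant), reporting a limit when binding is too weak to fit.
4. Consider a variant deficient only if affinity drops substantially and reproducibly wherever wild type binds.
5. Introduce both variants into cells, check expression, localization and turnover, and ask whether signaling follows binding. Use separate paralog depletions to help exclude incidental damage from the deletion.

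The case for deleting comes mainly from pull-downs on a lone protein. Your titrations may show that the alanines suffice, in which case prefer them.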